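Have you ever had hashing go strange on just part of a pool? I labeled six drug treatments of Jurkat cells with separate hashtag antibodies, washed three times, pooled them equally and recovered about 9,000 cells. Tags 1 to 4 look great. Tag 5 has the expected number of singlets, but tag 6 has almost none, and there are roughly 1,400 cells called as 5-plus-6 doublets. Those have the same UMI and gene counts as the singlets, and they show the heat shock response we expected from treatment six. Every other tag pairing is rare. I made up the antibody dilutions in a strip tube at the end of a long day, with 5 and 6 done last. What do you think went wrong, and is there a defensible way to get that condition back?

This pattern strongly suggests that tag 5 antibody got into the tag 6 dilution, perhaps through a reused tip or a second dispense into the neighboring well. Treatment six then carried both tags, so the software called its cells doublets. You expected about 1,500 cells per condition, and these 1,400 have singlet RNA content. Real doublets would be larger and spread across all pairings, while the normal tag 5 yield argues against the two cell samples having been mixed.

You can defensibly recover the condition by treating the double label as its barcode:

1. Plot normalized tag 5 against tag 6 counts. You should see one cloud with only tag 5 and a separate, compact double-positive cloud with a fairly constant tag ratio.
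2. Gate the double positives manually, require them to be negative for tags 1 to 4, and assign them to treatment six. Go back to the matrix from before demultiplexing if your pipeline discarded them.
3. Assign cells on hashtags alone. The heat shock response is reassuring, but selecting on it would make your differential expression circular.
4. Apply the same RNA quality filters to all conditions. Some true 5-plus-6 doublets will be hidden in the gate, and the count for another pairing, such as 1-plus-2, estimates how many. Expect a few dozen.
5. Repeat the key comparisons with a tighter gate and with the highest-UMI cells removed from every condition. Pay particular attention to five versus six, where misassignment matters most.

Describe the reassignment in your methods and include the hashtag plot. If the clouds overlap, keep only confident cells. If that leaves too few, or treatment six carries a central claim, repeat five and six alongside the control.

Next time, make the dilutions in separate, labeled tubes with fresh tips and only one stock open at a time. The tag 6 stock itself could be contaminated, so replace it or test it in a small run before reuse.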